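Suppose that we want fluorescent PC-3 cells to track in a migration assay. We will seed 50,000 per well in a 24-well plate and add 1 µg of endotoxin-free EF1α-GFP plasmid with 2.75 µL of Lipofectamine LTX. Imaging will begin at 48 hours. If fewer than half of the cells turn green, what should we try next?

The usual suspect is endotoxin in the plasmid, but this preparation is free of it. More telling is that one input has been set high without any comparison with less. Output often peaks at moderate input, because pushing harder also strengthens whatever opposes the process. When lysine hydrochloride quenches the fixative glutaraldehyde, for example, a large excess forms the coloured product more slowly than a moderate dose, probably because it brings so much salt.

Here the input is DNA, and the opposition probably comes from cellular defences that detect it and suppress expression. Reading the dark cells as short of plasmid would send us in the wrong direction.

In PC-3, a standard dose can lie far beyond the optimum, and a tenth as much can turn roughly 40% positive into 70%. Compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, keeping the lipid at 2.75 µL and adding no carrier DNA. Measure positive fraction, brightness and viable count at 24 and 48 hours, and take the lowest dose on the plateau that leaves cells bright enough to track.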